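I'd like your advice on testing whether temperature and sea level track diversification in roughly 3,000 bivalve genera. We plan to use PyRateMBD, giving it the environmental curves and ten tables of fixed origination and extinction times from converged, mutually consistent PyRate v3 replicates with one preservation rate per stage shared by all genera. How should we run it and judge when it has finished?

You can run this in the ordinary way. Large bivalve datasets do call for care at an earlier step, when times are estimated from fossil occurrences. There, PyRate's Gibbs sampler combined with Gamma preservation heterogeneity (-mG) gives occasional late jumps on some datasets.

Your times, however, come from a model without that heterogeneity, and PyRateMBD takes them as fixed. It has no preservation model at all, so the troublesome combination cannot occur.

Make sure the environmental curves cover the study interval and use the same time scale as your tables. Run PyRateMBD on each of the ten tables so that dating uncertainty reaches the final result. Inspect the traces, remove burn-in, and continue until effective sample sizes are above 200, particularly for the baseline rates and correlation parameters.

In your methods, mention that the input times assume equal preservation among genera within a stage. There is no need to re-estimate them or add special reruns. Once the routine diagnostics pass, combine the posterior samples and report each predictor's association with origination and extinction, with its credible interval.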